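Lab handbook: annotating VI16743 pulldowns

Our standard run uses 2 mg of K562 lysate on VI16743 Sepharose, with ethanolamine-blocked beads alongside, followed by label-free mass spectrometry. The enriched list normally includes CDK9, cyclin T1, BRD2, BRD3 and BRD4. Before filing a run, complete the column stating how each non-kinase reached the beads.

1. Mark BRD2, BRD3 and BRD4 as putative direct binders. Diverse kinase inhibitors, including VI16743, enrich them together, and bromodomain binding needs no obvious acetyl-lysine mimic.
2. Do not assign them to CDK9 because it is present. These beads capture it anyway, and BRD2 and BRD3 lack BRD4's CDK9-recruiting motif.
3. Titrate a BET inhibitor and a selective CDK9 inhibitor separately, because enrichment alone cannot exclude indirect capture. Displacement by the former, with retention when CDK9 leaves, supports direct binding. Tracking CDK9 as it leaves supports indirect capture.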